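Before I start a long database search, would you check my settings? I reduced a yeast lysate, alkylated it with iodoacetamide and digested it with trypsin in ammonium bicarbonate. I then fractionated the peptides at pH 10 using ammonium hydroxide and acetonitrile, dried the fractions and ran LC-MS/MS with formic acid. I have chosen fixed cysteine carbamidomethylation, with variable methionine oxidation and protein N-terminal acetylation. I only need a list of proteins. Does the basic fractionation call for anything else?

Your settings are suitable. Extra N-terminal shifts of 12, 26 or 40 Da deserve a place in the search when peptides have contacted trimethylamine, triethylamine or tripropylamine, because those bases can carry reactive aldehydes. You raised the pH with ammonium hydroxide and digested in ammonium bicarbonate, so that source is absent. Adding those modifications would needlessly enlarge the search, and your base needs no pretreatment. Search all fractions together with trypsin specificity and up to two missed cleavages, then filter to a 1% false discovery rate at both peptide and protein levels.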